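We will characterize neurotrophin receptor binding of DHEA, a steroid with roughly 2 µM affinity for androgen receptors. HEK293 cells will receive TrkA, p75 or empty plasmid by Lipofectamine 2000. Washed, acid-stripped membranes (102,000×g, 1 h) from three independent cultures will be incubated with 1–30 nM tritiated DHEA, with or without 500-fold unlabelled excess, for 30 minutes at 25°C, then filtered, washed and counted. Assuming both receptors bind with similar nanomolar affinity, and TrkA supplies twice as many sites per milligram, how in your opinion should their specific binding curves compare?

What I am counting is tritium that stays on the filter, and the specific part is whatever unlabelled DHEA displaces. Any saturable site in the membranes could contribute, so I should consider whether something besides TrkA or p75 might supply one.

The androgen receptor is a candidate if expressing either receptor were to induce it, since the empty plasmid would not control for that. The unlabelled excess reaches 15 µM, enough to displace much of that binding. But with an affinity of 2 µM, occupancy is only about 0.05% at 1 nM and 1.5% at 30 nM. To rival a nearly saturated nanomolar site, androgen receptors would have to be roughly fifty times more abundant. They are mainly soluble or nuclear, so washed membranes should retain few, and such weakly bound DHEA would largely leave during filter washing. I also have no reason to expect strong induction. That explanation does not hold up.

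DHEA will also partition into lipid and stick to filters, but this is essentially nonsaturable and should subtract out, adding noise without changing the ratio. If neither introduced receptor bound DHEA, I would expect both preparations to resemble the empty-plasmid membranes, with little specific binding.

On your assumptions, I expect two saturable curves of the same shape, reaching half-maximum at about the same concentration, with TrkA about twice as high as p75 per milligram throughout. Specific binding is Bmax × L/(Kd + L), where L is free DHEA, so doubling the sites doubles the height and leaves Kd alone. If Kd were 5 nM, for example, both would reach about 86% of their own plateaus at 30 nM. Scatchard plots would be parallel, with the TrkA intercept twice as far along the bound axis, and the empty-plasmid curve should stay near baseline.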